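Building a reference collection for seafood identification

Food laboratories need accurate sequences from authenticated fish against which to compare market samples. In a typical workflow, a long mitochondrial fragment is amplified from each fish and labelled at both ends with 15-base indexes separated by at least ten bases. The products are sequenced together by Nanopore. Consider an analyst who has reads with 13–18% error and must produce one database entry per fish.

An entry built from as many reads as possible may contain dozens of false bases. Permitting four edits per index appears safe given the spacing, yet heavily damaged indexes, indels and chance matches in adjacent sequence can send reads to the wrong fish. Consensus software does not reliably suppress them, and the result can have an order of magnitude more errors than strict assignment would give.

The analyst should therefore accept a read only when both indexes match within two edits. Thirty filtered reads per fish is the working minimum, and runs should be sized to leave 100 or more. A fish below the minimum may be retried at three edits, after which the remedy is further sequencing. Each read set should be screened for mixed taxa before assembly and polishing.

Laboratories disagree about how much depth is enough. To find out, assemble repeated random subsamples of increasing size and plot their error against an independent reference until the curve flattens. The edit limit also has a small evidence base. Leave some index pairs unused, and keep below the tolerance at which their share of reads rises abruptly.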